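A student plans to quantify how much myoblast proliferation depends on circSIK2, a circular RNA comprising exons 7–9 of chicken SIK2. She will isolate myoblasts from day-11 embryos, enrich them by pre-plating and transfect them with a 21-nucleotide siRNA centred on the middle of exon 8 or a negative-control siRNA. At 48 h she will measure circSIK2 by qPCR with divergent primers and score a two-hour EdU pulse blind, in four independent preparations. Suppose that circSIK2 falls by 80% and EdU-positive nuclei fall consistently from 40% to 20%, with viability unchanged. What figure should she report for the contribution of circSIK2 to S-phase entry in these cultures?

The SIK2 precursor RNA has two relevant fates. Back-splicing joins the end of exon 9 to the start of exon 7 to make circSIK2, while ordinary splicing makes the linear messenger encoding SIK2 kinase. Both products contain the whole of exon 8. An siRNA against its middle is therefore perfectly complementary to both, and only the back-splice junction offers a sequence unique to the circle.

Once loaded into the silencing complex, this siRNA will encounter both RNAs in the cytoplasm. The 80% fall in the circle shows that delivery and cleavage are efficient, so substantial loss of the linear messenger is also expected, with 48 hours allowing the protein to decline. For this to be harmless, the messenger would have to escape or the kinase would have to be irrelevant to proliferation. Neither can be assumed, particularly for a kinase involved in metabolic and cell-cycle regulation.

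At the qPCR step, divergent primers detect the circle and leave the linear transcript uncounted, so the knockdown appears specific without specificity having been tested. EdU then records the combined consequences of both losses. The fall from 40% to 20% is a real effect of the treatment, and unchanged viability argues against simple toxicity, but the circle could account for all, some or none of it.

No figure for the contribution of circSIK2 can be reported from this experiment. She can report that an exon 8 siRNA, expected to deplete both circular and linear SIK2, lowered EdU labelling by 20 percentage points, or 50% in relative terms. To isolate the circle's contribution, she should use siRNAs spanning the exon 9–exon 7 junction, ideally two with offset positions, and confirm that linear SIK2 is unchanged using primers outside exons 7–9 and, if possible, a protein measurement. Rescue with an siRNA-resistant circle would strengthen the attribution.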